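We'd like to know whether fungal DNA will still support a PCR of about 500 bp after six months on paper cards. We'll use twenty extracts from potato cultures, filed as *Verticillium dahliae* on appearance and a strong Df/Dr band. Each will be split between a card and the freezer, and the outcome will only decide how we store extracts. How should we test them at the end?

Your cultures owe their names to a single marker, and markers can be shared by organisms that their designers never examined. Indeed, *Gibellulopsis nigrescens*, a lookalike on potato, can give the same Df/Dr band. Naming a culture securely takes an ITS sequence placed among authenticated references, and some of yours may well be misfiled.

However, that does harm only when the conclusion depends on the name. You are comparing each extract with itself. Whichever fungus supplied the template, a 490 bp product shows that a stretch of the required length can still be amplified.

Use your ordinary Df/Dr PCR. Elute the cards, and run equivalent amounts of each original extract from card and freezer side by side, with the usual water blank. Judge the cards by how often they give a band when the frozen partner does.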